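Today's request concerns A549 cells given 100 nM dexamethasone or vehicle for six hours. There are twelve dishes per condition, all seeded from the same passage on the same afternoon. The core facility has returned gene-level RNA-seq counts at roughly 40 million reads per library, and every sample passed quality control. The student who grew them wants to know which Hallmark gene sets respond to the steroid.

Dishes sharing a passage and a seeding day may differ by little more than counting noise. Twelve per group would normally send me to phenotype permutation in gene-set enrichment analysis (GSEA), but replication does not cure this problem. Variance is μ + αμ² for mean count μ and dispersion α. At α = 0.001, a doubling has a signal-to-noise score near 3 at 100 reads and near 10 at 10,000. Permuted labels lose such extremes, so sets holding a few abundant, changed genes appear falsely enriched.

First I will get α from edgeR using the raw counts. Next I will normalize by median of ratios and divide each gene's difference in group means by the sum of its group standard deviations. Boxplots of those scores, in count-ordered bins of 1,000 genes, will decide the matter.

Should the spread grow steadily beyond a few tens of reads, every expressed gene goes into preranked GSEA with its signed score, using unweighted scoring and gene-set permutation. Should it stay flat, with α mostly over 0.1, phenotype permutation stands. Gene-set permutation ignores correlation between genes, so I will recheck the main hits with camera.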